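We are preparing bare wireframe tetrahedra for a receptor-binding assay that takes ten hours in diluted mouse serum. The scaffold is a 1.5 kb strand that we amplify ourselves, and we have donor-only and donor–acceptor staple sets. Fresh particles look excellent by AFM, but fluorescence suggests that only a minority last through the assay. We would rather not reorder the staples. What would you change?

Build nuclease resistance into the scaffold by replacing one fifth of each dNTP with its α-thio form. That should take survival from around a quarter to around half. A heavier dose backfires, because the polymerase keeps making strands that no longer assemble properly. Expect some unfolded material at 35% and misfolded, easily digested particles at 50%.

1. Run asymmetric PCR with 160 µM of each normal dNTP and 40 µM of each α-thio-dNTP, then gel-purify the strand.
2. Anneal 20 nM scaffold with 200 nM of each staple in TAE with 12 mM MgCl₂.
3. Inspect gels and AFM images beside your current particles. If folding worsens, cut the substitution instead of adding staples.
4. Record donor intensity in serum with acceptor (I_DA) and without it (I_D), and compute E = 1 − I_DA/I_D. End with DNase, and take (E − E_digested)/(E_initial − E_digested) as the intact fraction.

The best level, about 15–20%, is only loosely established. Try 0, 10, 15, 20 and 35% in a single serum lot, and let folding and survival decide.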